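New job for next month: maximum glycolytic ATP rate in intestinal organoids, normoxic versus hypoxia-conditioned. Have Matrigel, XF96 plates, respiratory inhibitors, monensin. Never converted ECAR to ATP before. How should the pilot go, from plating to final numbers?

Use the first plate to settle organoid density and monensin dose, then compare conditions across three independent cultures. Plate small, similarly sized organoids in central 3 µL Matrigel drops, trying roughly 10, 25 and 50 per well, with Matrigel-only blanks. Chilled tips make this easier.

Assay in bicarbonate-free XF DMEM, pH 7.4, with 5 mM HEPES, 10 mM glucose and 2 mM glutamine, after 45 minutes at 37 °C without CO₂. For each condition, include identically treated organoids given only glutamine. Keep reoxygenation time consistent for hypoxic cultures. Record baseline, then inject rotenone plus antimycin A (1 µM each), monensin (try 10, 20 and 40 µM) and ideally 50 mM 2-deoxyglucose, allowing each response to plateau.

For conversion, measure your medium's buffer factor with known HCl additions to Matrigel-only wells. Multiply blank-corrected ECAR by that factor (mM/pH), chamber volume (2.28 µL) and the XF96 volume scaling factor (1.6) to get pmol H⁺/min. Subtract respiratory acid, about 0.61 times mitochondrial OCR, which is negligible after inhibition. Glucose conversion to lactate yields one ATP per proton, so the highest sustained rate after monensin estimates your maximum in pmol ATP/min.

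Report the glutamine-only result alongside it, because cells can show apparent capacity after these drugs even without sugar. Check that any hypoxia effect survives subtracting this floor, but only as a sensitivity test, since the floor may differ with glucose present.

Normalize to DNA, since Matrigel confounds protein assays, and check against lactate release because those constants come from monolayers. If responses are sluggish, settle organoids onto a thin Matrigel coat instead.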